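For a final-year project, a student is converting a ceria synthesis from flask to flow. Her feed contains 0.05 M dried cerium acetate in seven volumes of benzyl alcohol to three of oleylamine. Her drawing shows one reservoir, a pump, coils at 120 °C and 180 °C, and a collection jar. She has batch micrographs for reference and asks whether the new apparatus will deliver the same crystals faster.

The telling detail is the single reservoir. With nothing to divide and propel it, this particle-forming feed will obstruct the hot coils. She needs a second reservoir containing water, and she should let that water boil. Although both baths exceed 100 °C, adding back pressure may be counterproductive, since the likely reason the channel stays clear is that steam carries the still-liquid organic droplets along.

In the revised drawing, water at 1.5 mL/min meets feed at 2 mL/min in an unheated tee. Nine meters of 1 mm bore fluoropolymer tubing follow, split equally between the two baths and a cooling section. The tube ends, open and clamped, in a vented jar behind a fume hood shield. Yellow particles gather in the phase beneath an emulsion and are washed with ethanol and cyclohexane.

She can anticipate about twenty times the output rate of a small flask. The product should be uniform, separate single crystals resembling her reference in shape, but roughly twice as wide. Prolonged operation remains untested, so she should compare timed fractions for falling output.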